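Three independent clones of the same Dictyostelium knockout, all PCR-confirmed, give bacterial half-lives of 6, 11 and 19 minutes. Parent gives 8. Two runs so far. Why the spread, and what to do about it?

With only two runs, assay variation is the likeliest explanation, and you can't yet say that the knockout has a phenotype. Values of 6 and 11 could easily be noise around 8. If the 19 appeared in both runs, check whether that clone was harvested denser before suspecting something peculiar to it.

1. Repeat under matched conditions, because culture density and age affect killing. Healthy-looking cells at 2 million per ml or more can be several times slower, so a faster-growing clone can mimic a defect. Thaw all four lines together, grow them without selection, and seed each according to its doubling time to reach about 0.7 million per ml at harvest. Record the counts, and test them side by side on three to five more days. Score at least 30 bacteria per line each day, blind, including survivors as censored observations. Compare each clone with that day's parent, treating days as the replicates.
2. Recheck the genotypes meanwhile. A positive junction PCR can hide a mixed population or a retained gene copy, so test both junctions and loss of the wild-type sequence, ideally also confirming loss of transcript or protein. Reclone anything mixed.
3. If one clone stays different, suspect a secondary mutation or extra integration. Re-express the gene in it alongside an empty-vector control. Rescue implicates your gene, whereas failure despite good expression points to the background.

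A ranking that shuffles between days indicates noise, while one that is stable at matched densities indicates real clonal differences. If it remains ambiguous, make new knockouts from a freshly cloned parent. Report all the clones, since choosing the slowest is an easy way to publish an artefact.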